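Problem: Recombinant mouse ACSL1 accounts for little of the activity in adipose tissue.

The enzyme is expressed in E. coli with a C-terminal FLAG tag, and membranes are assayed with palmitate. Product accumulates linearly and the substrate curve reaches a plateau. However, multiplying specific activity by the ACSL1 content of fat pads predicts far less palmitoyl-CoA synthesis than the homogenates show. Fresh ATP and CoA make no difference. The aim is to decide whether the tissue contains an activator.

Possible cause: The recombinant reference may be slow because its C-terminus is extended. For human ACSL6, a short tag there can cost about 90% of activity per enzyme compared with an N-terminal tag. Mouse ACSL1 can also lose activity. Linearity and saturation do not exclude this.

Remedy: Move the tag to the N-terminus of the complete protein, retaining the membrane anchor, and place the stop codon directly after the native sequence. Prepare separate membranes from this construct, the original, untagged ACSL1 and empty vector. Quantify all forms with the same ACSL1 antibody, including dimers. Keep substrate use under 20%, compute (sample rate − empty-vector rate) / ACSL1 amount, and refit each curve. Redo the tissue estimate with the untagged parameters if tagging changes them. Only then pursue activators or contributions from other synthetases.

Caution: Reports from different laboratories conflict, and the effect of FLAG on ACSL1 may be quite different in size. Measure it through this comparison instead of assuming a factor. Check tag placement before substituting any literature value.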